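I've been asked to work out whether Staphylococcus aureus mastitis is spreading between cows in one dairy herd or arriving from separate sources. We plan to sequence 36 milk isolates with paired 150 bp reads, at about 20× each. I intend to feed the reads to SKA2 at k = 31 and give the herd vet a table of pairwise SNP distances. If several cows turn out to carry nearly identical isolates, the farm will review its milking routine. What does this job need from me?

Above all, it needs a minimum k-mer count that suits the depth. SKA2 drops split k-mers seen fewer than 5 times by default. That is meant to clear out sequencing errors, but my k-mer coverage will average at most depth × (L−k+1)/L, or 20 × 120/150 = 16, and quality filtering will cut it further. Real k-mers will go out with the errors.

In simulated pneumococcal and tuberculosis reads at this depth, the default costs about two thirds of true SNPs, whereas a count of 3 brings recall to about 90% with few false calls. The amounts aren't established for real staphylococcal reads, but the filter is the same, so I'll plan on lowering it. Otherwise my distances will be too short, and I could blame the milking routine for unrelated infections.

First, I'll run `ska cov` at k = 31 on the isolates with the least data. A coverage peak above 5 won't clear the default. I want the fitted cutoff and the trough between the error and coverage peaks, which may be the more sensitive choice. I expect to try about 3, but my counts will decide.

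Next, I'll build a few isolates twice, at 5 and at that lower value, and compare distances, missing sites and the split k-mer totals from `ska nk`. The genome is about 2.8 Mb, so I'm looking for totals approaching 2.8 million each.

If a total overshoots, I'll look for retained errors or contamination. If it stays short, that isolate needs more sequencing or a cross-check by mapping. If missing sites fall and totals approach genome size, I'll rerun `ska build` on all 36 with `--min-count` at the lower value and send the vet the distances from that build.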